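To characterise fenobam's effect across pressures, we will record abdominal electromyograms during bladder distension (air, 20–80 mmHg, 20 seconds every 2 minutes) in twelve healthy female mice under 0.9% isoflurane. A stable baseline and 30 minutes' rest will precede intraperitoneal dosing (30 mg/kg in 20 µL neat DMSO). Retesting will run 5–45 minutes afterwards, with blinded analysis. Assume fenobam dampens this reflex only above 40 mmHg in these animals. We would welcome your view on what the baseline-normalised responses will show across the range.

We are comparing each mouse with its earlier self, so electrode placement and individual responsiveness largely cancel. The solvent and the extra time under anaesthesia do not, because only the retest has them.

DMSO can reduce nerve conduction and irritate the peritoneum, so we need its dose. Our 20 µL is roughly 1 g/kg, or about 0.15% once spread through body water, well below the several percent associated with nerve block. Local irritation should fade as this small volume disperses. A slight early disturbance is possible, but a sustained shift large enough to imitate or erase fenobam's effect is unlikely. Accumulating anaesthetic depression could also lower the whole curve, but with a stable baseline, steady isoflurane and maintained body temperature, we expect little drift.

We should therefore see responses near 100% of their matched baselines at 20–40 mmHg and below baseline at 50–80 mmHg, giving a flatter upper part of the pressure–response curve. Ratios at 20 mmHg will be noisiest because the denominator is small. A DMSO-only group would document that the reduction belongs to fenobam, but we would not expect it to change this pattern.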